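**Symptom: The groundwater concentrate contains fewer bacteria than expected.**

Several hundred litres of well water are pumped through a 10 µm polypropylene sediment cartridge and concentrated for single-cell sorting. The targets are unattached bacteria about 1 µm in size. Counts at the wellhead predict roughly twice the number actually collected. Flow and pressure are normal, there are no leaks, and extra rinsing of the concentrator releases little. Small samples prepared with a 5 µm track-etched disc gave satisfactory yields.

**Likely cause:** Bacteria are lodging among the cartridge fibres. Unlike a disc with separate holes, fibrous material retains many particles much smaller than its rating. Changing to 20 µm, with or without pleats, may still cost over a third of the cells.

**Check:** Send a diluted culture through the full system at operating flow, alternating cartridge and disc in replicate runs. Obtain total cells entering and collected by multiplying each flow cytometry concentration by its volume. Recovery is cells collected divided by cells entering. If cartridge recovery divided by disc recovery is well below one, the cartridge is responsible.

**Remedy:** Fit a 35 µm pleated polypropylene element, which can bring yield back to about the disc's level, and repeat the check. Go coarser if the ratio remains low. Verify with a full volume of well water before stocking up, as sediment buildup may affect passage.

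**Limits:** Evidence for this rating is narrow and does not come from groundwater, so your own counts take precedence. More large particles will pass and must be excluded during sorting.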